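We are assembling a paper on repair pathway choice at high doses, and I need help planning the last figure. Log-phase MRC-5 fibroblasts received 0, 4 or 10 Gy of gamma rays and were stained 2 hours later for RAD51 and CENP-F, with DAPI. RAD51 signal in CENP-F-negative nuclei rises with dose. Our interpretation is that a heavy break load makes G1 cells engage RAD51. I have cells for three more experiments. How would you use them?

Spend all three on finding out whether those nuclei were in G1 when irradiated. CENP-F tells you only where they ended up. Even at 10 Gy, some G2 or mitotic cells may complete division within two hours, and each contributes two damaged G1 nuclei. Higher doses leave more damage to inherit, so your trend fits either explanation. Adding EdU just before exposure would miss these cells because they have already replicated.

**Cultures.** At every dose, including zero, pair a vehicle dish with one containing 50 ng/mL nocodazole. Add it 1 hour ahead of irradiation and keep it there, through any medium change, until you fix at 2 hours. This uninterrupted block matters most. Treated shams should accumulate mitoses and lack anaphases and telophases. Otherwise, titrate to the lowest concentration that achieves this.

**Gating.** Early S nuclei can appear CENP-F-negative, so include EdU for the whole period and discard anything labeled. Also remove mitotic figures and 4N nuclei, since slippage from arrest can mimic G1.

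**Measurement.** Aim for 200 G1 nuclei per dish in each experiment. Record the positive fraction and, where foci crowd together, each nucleus's total focus area multiplied by mean focus intensity. Subtract the vehicle sham from vehicle values and the nocodazole sham from nocodazole values.

**Checks.** Irradiated S/G2 nuclei must retain RAD51 foci in the drug, or a loss could reflect suppressed recruitment. Add an RPA stain, as little or no RPA in G1 would argue against active resection.

**Interpretation.** A response that withstands the block supports your model, without proving that recombination finishes. One that disappears probably came through mitosis, and one that shrinks suggests a mixture.

The evidence for carry-over is limited to one line and time point, with division inferred. Live tracking would let you see it directly, and should replace nocodazole for long recoveries because prolonged arrest damages DNA.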